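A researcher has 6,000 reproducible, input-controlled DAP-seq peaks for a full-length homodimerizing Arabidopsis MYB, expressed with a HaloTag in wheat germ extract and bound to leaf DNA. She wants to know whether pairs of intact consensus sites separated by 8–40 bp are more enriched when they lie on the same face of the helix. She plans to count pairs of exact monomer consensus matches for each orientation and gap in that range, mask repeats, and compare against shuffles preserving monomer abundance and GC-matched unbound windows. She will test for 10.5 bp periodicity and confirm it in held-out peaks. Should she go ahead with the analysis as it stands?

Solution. Start with what else could produce a 10.5 bp rhythm. Nucleosomes are the familiar source, but DAP-seq uses purified DNA, so histone positioning in the leaf cannot control access. The genome does retain weak sequence periodicity, particularly in A and T tracts, which shuffling would destroy. Her GC-matched unbound windows are real genomic sequence and keep that background, while repeat masking removes tandem arrays that could generate regular spacings.

Next consider whether the geometry could conceal a true effect. The gap that places two sites on the same face differs between direct, inverted and everted arrangements, so pooling them could cancel their oscillations. She counts each orientation separately, which avoids this. Exact matches have a fixed length, making the gap unambiguous, and a minimum of 8 bp excludes overlapping sites. They will miss degenerate partner sites, but her question is expressly about intact ones.

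Then ask whether there is enough information. The range contains 33 gaps, or about three helical turns, and fits easily within ordinary DAP-seq fragments. That is too short to estimate a period finely, but adequate for testing one specified beforehand. Only some of the 6,000 peaks will contain exact pairs, so a weak preference could escape detection. Still, the counts at each gap will show how much evidence there is, and whether enrichment recurs across turns or comes from one favoured dimer spacing. The held-out peaks protect against a chance pattern.

Finally, consider the materials. HaloTag is monomeric and should not impose pairing, and the full-length protein retains its own dimerization surfaces. Neighbouring proteins on a bead could favour fragments with two sites, but randomly placed tethers are unlikely to impose a consistent helical phase. Methylation on leaf DNA may exclude some sites, with no evident reason to do so according to their separation.

None of these is likely to distort the comparison she wants. She should go ahead with the analysis unchanged, and can be fairly sure it tests same-face enrichment in vitro.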